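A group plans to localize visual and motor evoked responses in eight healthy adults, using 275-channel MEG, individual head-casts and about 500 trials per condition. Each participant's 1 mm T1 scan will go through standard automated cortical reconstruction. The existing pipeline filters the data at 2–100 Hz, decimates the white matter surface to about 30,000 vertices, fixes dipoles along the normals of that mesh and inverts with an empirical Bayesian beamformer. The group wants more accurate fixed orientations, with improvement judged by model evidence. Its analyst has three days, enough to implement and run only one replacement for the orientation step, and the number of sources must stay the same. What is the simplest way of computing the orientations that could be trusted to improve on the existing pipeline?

The obvious replacement is to take normals from the full-resolution white surface, or average them over local patches. Decimation distorts local geometry, so either might help. But the target is the direction of the pyramidal apical dendrites crossing the cortex, and both options still infer this from a single boundary. Fine-mesh normals are sensitive to segmentation irregularities in a 1 mm scan, while averaging can blend different directions around tight folds, as in calcarine and central cortex. With only one attempt available, repairing decimation alone risks a small gain.

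The reconstruction also supplies a pial surface. In the standard procedure this is grown outward from the white surface, preserving vertex correspondence. The line joining each pair therefore approximates the direction of a cortical column, uses both boundaries and does not depend on the decimated triangles.

Could these links be too noisy? Cortex is only about 2–3 mm thick, and thinner in primary visual areas, but both surfaces are positioned with subvoxel precision under smoothness constraints. Degenerate links should lie mainly on the noncortical medial wall. Could curved columns require a Laplace or variational field? A dipole represents net current, and uniform current along a curved path sums to a vector joining its endpoints, so the extra implementation offers little within three days.

Could the data be insensitive to the difference? Head movement and coregistration error can obscure orientation gains, but head-casts limit both, and 500 trials should provide strong evoked signals. With the data, source positions and inversion settings unchanged, differences in model evidence will reflect orientation.

The remaining danger is that decimating the two surfaces independently would destroy their correspondence, so pial partners must be selected by the original indices of the retained white vertices.

The group should keep its 30,000 source positions and orient each dipole along the unit vector from the white vertex to its corresponding pial vertex. Higher model evidence is likely in most participants for both responses, although the size of the gain is uncertain and superiority over every alternative is less assured.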